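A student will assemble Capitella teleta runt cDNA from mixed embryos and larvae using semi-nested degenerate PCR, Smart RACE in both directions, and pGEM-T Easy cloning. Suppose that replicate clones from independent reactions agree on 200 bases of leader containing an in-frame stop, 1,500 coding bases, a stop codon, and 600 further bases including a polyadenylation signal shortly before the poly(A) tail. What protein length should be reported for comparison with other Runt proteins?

The length can be read from the cDNA provided that both ends of the open reading frame are real. At the 5' end, the in-frame stop in the leader shows that the frame cannot extend further upstream, so the first in-frame ATG after it is the predicted start.

At the 3' end, a RACE or cloning artifact could in principle shorten the protein and remove the C-terminal VWRPY motif typical of Runt proteins. However, oligo(dT) mispriming within the coding region would usually give a frame that runs into the tail without a stop. Here the stop is followed by 600 untranslated bases and a properly placed polyadenylation signal. A PCR or cloning error creating a false stop would not recur in independent reactions. The C-terminus can therefore be accepted as sequenced.

The 1,500 coding bases, which exclude the stop codon, make 1,500 ÷ 3 = 500 codons. The student should report a predicted full-length protein of 500 amino acids, including the initiator methionine.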